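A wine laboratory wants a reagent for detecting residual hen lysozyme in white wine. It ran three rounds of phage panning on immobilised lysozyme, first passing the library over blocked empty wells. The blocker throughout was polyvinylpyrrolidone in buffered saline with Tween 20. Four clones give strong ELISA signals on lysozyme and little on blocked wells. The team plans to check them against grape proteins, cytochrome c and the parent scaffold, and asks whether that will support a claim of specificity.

The blocker here is a synthetic polymer, which settles what the panel needs. To see why, start from how a clone is recovered. It must escape depletion and then stay on the target well, so its yield per round is roughly the product of those two probabilities.

Depletion need not bring the first probability to zero. If the blocker contains a relative of the target, a clone recognising both can escape and then be enriched on the target. Milk creates that possibility for lysozyme because it contains α-lactalbumin, which has the same fold and would be the first control to titrate.

Polyvinylpyrrolidone and Tween supply no protein, so there is no blocker homologue to add. The controls follow from the intended samples, and the planned panel is appropriate.

Titrate each clone on lysozyme. At the top concentration, test grape proteins for sample interference and cytochrome c for attraction to positive charge. Run the parent scaffold on the same panel. Lysozyme binding with negative controls supports specificity against the proteins tested.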